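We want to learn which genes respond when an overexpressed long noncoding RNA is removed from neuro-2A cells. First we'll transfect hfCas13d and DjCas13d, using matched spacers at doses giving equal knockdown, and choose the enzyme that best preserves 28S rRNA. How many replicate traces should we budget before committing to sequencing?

Unequal potency would be most people's concern, but your dosing covers that. What matters for replication is that your score responds to just one form of damage. If detection has a condition that the damage needn't meet, repeats only reproduce the miss. Bacteria that cohere only when pressed together, for instance, look unsticky however many tubes you leave to settle.

DjCas13d can change hundreds of genes in these cells with rRNA intact, possibly because it prefers other substrates. You could approve it, then mistake those changes for your RNA's function.

Budget no traces for this choice, because rRNA can neither rank nor disqualify orthologs. Budget sixteen wells: two enzymes, targeting and non-targeting guides, and four replicates, all using one backbone with untargeted mCherry. After 48 hours, confirm knockdown and calculate each enzyme's targeting-to-control fluorescence ratio, with background removed. Commit to the one nearer one, or sequence both in triplicate if they tie.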